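How far, dear student, would you trust a method away from home?

Plant biochemists expect vacuole membranes to float on a light sucrose layer, as they do in familiar species. Those from shoots of the salt-tolerant Salicornia bigelovii are denser, perhaps because they are rich in protein, and the usual band would miss most of them.

Microscopists have software that learned to trace vessels in eyes and chick membranes. Shown fluorescent skin, it can turn a single broad vessel into a web of imaginary branches, possibly because it never learned that width or texture.

Each method takes what was typical during its development to be universal. Now to your project.

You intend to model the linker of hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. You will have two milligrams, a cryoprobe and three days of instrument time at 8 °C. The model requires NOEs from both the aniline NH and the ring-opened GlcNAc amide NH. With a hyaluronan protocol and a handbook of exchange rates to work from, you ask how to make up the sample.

Neither of your guides was made for this molecule, so each will steer you toward what suited its own subjects. They are your sucrose layer and your training images. The protocol says pH 6, while handbook rates suggest 7.5 to 8 and a vanished amide above 9. Both aim low, which could cost you restraints.

The optimum reported for your compound is pH 9.4. Probably the aniline NH needs that much base to slow its protonation, and the amide is unexpectedly tolerant. Make 9.4 your leading candidate, but let your sample decide. Dissolve it in 95% H2O/5% D2O and titrate from pH 6 to about 10 at 8 °C, taking 1D spectra more often beyond 8.5. Choose the point that best serves the weaker linker proton. Finally, assign proton and carbon shifts there and at pH 6. If they differ substantially, your model may describe only the alkaline form.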